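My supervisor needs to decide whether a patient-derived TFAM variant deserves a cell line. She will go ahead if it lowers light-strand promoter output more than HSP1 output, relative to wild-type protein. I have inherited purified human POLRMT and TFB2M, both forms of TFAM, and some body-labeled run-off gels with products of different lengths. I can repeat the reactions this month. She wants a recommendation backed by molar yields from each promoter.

Her decision rests on measuring weak signals properly. An end-labeled primer removes the length bias, but an inefficient one could bury the variant's remaining activity in background.

I will prime both promoters with the +1 to +3 RNA trimer, labeled at its 5′ phosphate. Having three identical bases does not stop it from extending faithfully. A dinucleotide would slip or get trapped as a dead-end trimer, and moving to +2 to +4 for an anchor would give poor priming. That ranking is qualitative and comes from the light-strand promoter, though my chosen trimer also works at HSP1. On each promoter I will check for laddering with the repeated nucleotide, single addition with the +4 nucleotide, and run-off with all four.

My HSP1 template needs about 115 bp upstream and at least 95 bp downstream, or I will understate activation. Each TFAM needs titrating too, since the promoters peak at different concentrations and excess inhibits.

With saturating primer and linear-phase samples, primed yield is total primer concentration times the run-off fraction of lane counts, free primer included. I will recommend the cell line if the variant-to-wild-type ratio is reproducibly lower at the light-strand promoter.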